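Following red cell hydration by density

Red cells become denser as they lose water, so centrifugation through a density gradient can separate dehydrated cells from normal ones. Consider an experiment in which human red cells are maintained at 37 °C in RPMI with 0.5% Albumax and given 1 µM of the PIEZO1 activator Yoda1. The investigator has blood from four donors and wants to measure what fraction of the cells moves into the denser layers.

Most people would load the gradients after an hour or two, since this dose dehydrates cells within 30 minutes in saline containing 2 mM calcium. In RPMI/Albumax, however, detectable water loss takes about 6 hours, so early gradients would make the drug look inactive. Load samples at 0.5, 3, 6 and 24 hours, each beside its donor's vehicle control, and expect little separation at the first two times. Include a 30-minute treatment in the calcium saline to demonstrate drug activity. Evidence for the exact onset is limited, so locate it with a pilot.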